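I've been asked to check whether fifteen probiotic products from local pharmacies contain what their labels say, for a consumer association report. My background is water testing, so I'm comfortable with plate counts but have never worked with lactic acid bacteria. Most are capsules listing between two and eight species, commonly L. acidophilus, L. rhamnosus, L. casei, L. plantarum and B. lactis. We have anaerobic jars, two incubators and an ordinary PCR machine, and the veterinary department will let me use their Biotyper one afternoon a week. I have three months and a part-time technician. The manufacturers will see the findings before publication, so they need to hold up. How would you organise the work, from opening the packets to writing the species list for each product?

I'd combine culture and Biotyper identification with species-specific PCR on each powder, because plating misses minority species and PCR also detects dead cells. Spend three weeks practising with reference strains, six testing and the rest repeating discrepancies.

Buy two lots per product, record expiry and storage, and retain sealed packs. In triplicate, rehydrate 1 g of pooled capsule contents for 30 minutes in buffered peptone water with 0.05% cysteine, homogenise and dilute. Plate on MRS with cysteine, adding TOS-mupirocin agar for bifidobacteria and MRS with clindamycin and ciprofloxacin for acidophilus. Incubate anaerobically at 37 °C for 72 hours. Other listed genera may need their own media, such as M17 for S. thermophilus.

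Count, then purify and freeze about 20 colonies per product, covering every morphology. Run duplicate spots with formic acid, accepting scores of 2.0 or above. Confirm casei group isolates by PCR, as their spectra are similar. Ask which library the Biotyper uses. With direct spots on stock version 3.1.66, an L. zeae match scoring 1.7 to 2.0 is probably L. rhamnosus. Test those isolates with rhamnosus primers that exclude zeae and casei before reporting an undeclared species or no live rhamnosus. For powder PCR, include blanks and spiked samples to establish detection limits and exclude inhibition.

Report each claimed species as recovered alive, DNA only or not detected, then list undeclared species and total CFU per capsule against the claim. Allow for naming: labelled casei is often paracasei, B. lactis is B. animalis subsp. lactis, and Lactobacillus was split in 2020. Confirm adverse findings on the second lot, ideally through an accredited laboratory, before contacting manufacturers.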